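An empty lane after subtractive hybridization is easily read as a call for more PCR cycles. The method enriches sample-specific sequences through two annealing steps, and an overlong first step leaves too few single strands to pair in the second. Extra cycles are no dependable rescue. The loss comes from overdoing an earlier, beneficial step, and the correction belongs in the hybridization.

**Worked case.**

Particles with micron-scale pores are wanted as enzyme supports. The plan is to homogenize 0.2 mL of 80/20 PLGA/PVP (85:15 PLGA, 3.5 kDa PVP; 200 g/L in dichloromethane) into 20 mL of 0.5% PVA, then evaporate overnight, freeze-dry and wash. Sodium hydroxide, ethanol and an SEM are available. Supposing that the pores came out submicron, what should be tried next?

This plan also drives an early step hard, and what fails to form then is difficult to recover afterwards. With oil at only 1% of the bath, rapid hardening is the counterpart of prolonged annealing. It should retain PVP, but may arrest its domains before they grow. Alkaline etching is the counterpart of extra cycles. Particles made at 1% become more porous with etching, but their pores stay mainly submicron.

Stalled annealing can be restarted with polyethylene glycol, but these particles should be remade. The oil-to-water ratio must exceed dichloromethane saturation, about 1–1.5% v/v, by a modest margin. Micron-scale pores form at 2–2.5%, while at 3% and above they are small or absent. That range comes from a single formulation, so prepare batches with 0.3, 0.4, 0.5 and 0.6 mL, changing nothing else. SEM should show the largest pores at 0.4–0.5 mL.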